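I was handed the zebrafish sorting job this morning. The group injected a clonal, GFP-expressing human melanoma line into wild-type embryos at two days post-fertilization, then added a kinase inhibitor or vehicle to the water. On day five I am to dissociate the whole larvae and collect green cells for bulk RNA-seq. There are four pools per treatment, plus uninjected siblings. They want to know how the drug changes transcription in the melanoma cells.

My first thought is to ask what else in these animals could make GFP. That would be a serious concern if I were sorting macrophages from mpeg1.1:GFP larvae. By day five, that promoter is also active in metaphocytes, NK-like cells, dendritic-like cells and neutrophils. They are truly green, so removing autofluorescence leaves them in, and I would need separate evidence of identity before trusting a pooled profile.

But these hosts are wild type. The only GFP gene came in with a single melanoma clone, and no fish lineage has a reporter to switch on. Green is a sound definition of the cells I want, so I have no reason to add another label or run a single-cell survey.

I will do the ordinary sort. The uninjected siblings will show me where background and autofluorescence lie. I will gate live GFP-positive singlets, hold those gates constant, and alternate drug and vehicle pools through the session. After checking an aliquot for purity, I will make libraries and compare treatments with each pool as one replicate.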